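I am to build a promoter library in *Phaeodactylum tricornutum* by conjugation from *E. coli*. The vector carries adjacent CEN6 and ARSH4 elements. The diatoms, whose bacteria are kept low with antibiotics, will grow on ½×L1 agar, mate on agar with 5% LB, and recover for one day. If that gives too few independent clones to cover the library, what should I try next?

Most people would question episome maintenance, but the two elements needed are already side by side.

What catches my eye is that the cells live on a leaner medium until the moment I need them to perform. Physiology lags behind a change of surroundings. Nematodes reared at 24°C instead of 20°C mostly fail to make large stress granules in the gonad core under an identical heat shock, possibly through acclimation.

My equivalent of rearing is the growth plate. The worms can't tell me which medium is better, but limited evidence in this diatom says that plain agar sacrifices about half the exconjugants. I could lose rare promoters and blame my cloning, and longer recovery might just add siblings.

So I'll grow the recipients on ½×L1 with 5% LB for four days at 18°C under lights. That roughly doubles the harvest and, separately, the exconjugants from a given number of cells. It works with a low bacterial load like mine. I'll look for overgrowth under the microscope, resuspend at 5 × 10⁸ cells/mL, and spend the surplus on extra matings.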